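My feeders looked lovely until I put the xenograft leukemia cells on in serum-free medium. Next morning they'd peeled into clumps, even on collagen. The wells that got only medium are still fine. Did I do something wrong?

Probably not. Leukemia cells added in fresh serum-free medium can detach healthy stroma while medium-only wells stay intact, for reasons that are unclear.

Try conditioned medium first. Rinse a separate, 70% confluent feeder dish with PBS and give it your serum-free medium for three days. Collect and centrifuge that medium, and suspend the leukemia cells in it straight away. Dispense gently down the wall onto feeders seeded the day before in serum-free medium, adding half the volume already there.

Other possible causes are these:

- There were too many cells, or the feeders were overconfluent and pulled away as a sheet. Use feeders at 70 to 80% confluence and try 10,000 leukemia cells per 384-well, scaled by area for larger wells.
- Dead cells and DNA came along with the sample. Treat with DNase I at 100 µg/mL for 15 minutes, wash twice and strain. Use a density gradient if viability is below 70%.
- Mouse cells carried over, particularly from spleen. Check human versus mouse CD45 and deplete if needed.

Conditioning doesn't always work, so compare it with fresh medium on your feeders. Also run your current cell dose, a half and a quarter, each with and without cleanup, and add wells given only the suspension's filtered supernatant. Rescue at lower doses suggests overload, rescue by cleanup suggests debris, and peeling with supernatant suggests something soluble. Check today's wells for bacteria too.

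If it persists, try 48 hours of attachment, fibronectin at 10 µg/mL or 1 to 2% serum if your assay allows. Xenografts that still pull stroma apart may do better in a shorter assay with conditioned medium alone.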